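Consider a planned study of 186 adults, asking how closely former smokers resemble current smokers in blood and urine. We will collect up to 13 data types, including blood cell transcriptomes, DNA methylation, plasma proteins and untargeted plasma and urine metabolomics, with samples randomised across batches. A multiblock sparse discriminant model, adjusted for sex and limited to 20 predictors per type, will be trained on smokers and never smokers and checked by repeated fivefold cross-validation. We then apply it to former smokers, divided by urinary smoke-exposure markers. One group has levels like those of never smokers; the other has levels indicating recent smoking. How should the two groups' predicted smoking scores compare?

A blood cell in someone who smoked recently has been meeting smoke-derived oxidants and aromatic compounds, and it responds with changes in transcription. Around it, nicotine clears within hours, while cotinine has a half-life of roughly 16 hours. Ordinary waits before sampling will therefore leave much of the exposure signal intact, and randomised batches should keep processing effects from tracking either group.

In someone who has really stopped, those chemicals disappear over days to weeks, and many transcript and protein changes subside over weeks to months. New blood cells, however, descend from progenitors that can retain smoking-associated methylation for years. These cells could make an abstinent person look partly like a smoker. To erase the difference between groups, that memory would have to dominate the score and be equally strong in both. This is unlikely, because the model also draws on fast-changing data, and continued smoking maintains the methylation changes.

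The classifier might also succeed mostly by detecting nicotine metabolites and other smoke chemicals. These will probably be prominent in the metabolomic blocks, and they overlap with the urinary markers used to divide the groups, so some agreement is built in. However, the other blocks contribute their own predictors, and even complete reliance on smoke chemicals would strengthen the expected ordering. It would matter only for a claim that the scores independently demonstrate biological harm or recovery, which would require examining the cellular and protein blocks separately.

Former smokers whose urine indicates recent smoking should therefore have clearly higher scores, near or within the range of current smokers, with occasional smokers falling lower. Those with urinary levels like never smokers should score much closer to never smokers, probably with a modest upward shift from persistent methylation, especially after heavy smoking or recent cessation.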